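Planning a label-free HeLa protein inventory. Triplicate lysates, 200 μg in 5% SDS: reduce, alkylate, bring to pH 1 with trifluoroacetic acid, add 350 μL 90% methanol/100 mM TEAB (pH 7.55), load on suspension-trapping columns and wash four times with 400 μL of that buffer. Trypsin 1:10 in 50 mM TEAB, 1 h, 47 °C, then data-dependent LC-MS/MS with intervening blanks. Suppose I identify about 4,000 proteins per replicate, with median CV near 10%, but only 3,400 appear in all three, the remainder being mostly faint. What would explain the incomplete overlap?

Missing identifications could arise during preparation or acquisition. One possibility is uneven trapping after acidification with trifluoroacetic acid. Assuming about 50 μL of lysate, reaching pH 1 takes roughly 5–10 μmol of acid, against 35 μmol of TEAB in the binding buffer. The mixture is therefore largely neutralised at nearly 80% methanol, where proteins aggregate and trap well. The 200 μg load also suits a standard mini column.

Digestion could be limiting too, but 20 μg of trypsin at 47 °C should be ample for an hour. Some missed cleavages will remain, yet variation large enough to remove hundreds of proteins would also disturb stronger signals, which fits poorly with a 10% median CV.

Sequencing time does run out. An illustrative 90-minute gradient at 10–20 spectra per second allows roughly 50,000–100,000 attempts, against upwards of 100,000 peptide features. Abundant proteins get many chances, whereas faint ones may depend on a single peptide being selected and passing the score threshold.

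The incomplete overlap is best explained by stochastic precursor selection and identification near the detection limit. Sharing 85% of each list is ordinary. Report the 3,400 as the consistently detected core and the rest with their detection counts. Matching between runs or data-independent acquisition should fill many gaps.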